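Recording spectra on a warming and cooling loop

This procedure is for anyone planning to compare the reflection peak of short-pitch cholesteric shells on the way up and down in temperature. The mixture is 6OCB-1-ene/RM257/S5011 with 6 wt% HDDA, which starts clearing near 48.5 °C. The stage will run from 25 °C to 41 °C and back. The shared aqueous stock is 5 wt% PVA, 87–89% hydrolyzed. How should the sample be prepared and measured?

1. Use the shared stock for the inner and outer phases. Shells of this mixture burst in that solution when they cool from the isotropic phase back to cholesteric, which is why runs through clearing call for at least 98% hydrolyzed PVA. This loop turns around more than 7 °C below clearing, and the usual grade works for shells made and kept cholesteric.

2. Produce the shells in the cholesteric phase, warming to about 38 °C if needed. Warming lowers the viscosity and makes the mixture easier to pump.

3. Anneal for about 12 hours at the production temperature. This lets the texture settle so that the reflection is well defined.

4. Load a chamber and record a reference spectrum and shell spectra at 25 °C. Collect from the center of each shell, because the reflected wavelength depends on the angle of incidence.

5. Warm to 41 °C and return to 25 °C, recording the same shells at matching temperatures so that the readings are paired. Plot peak wavelength against temperature for both directions.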